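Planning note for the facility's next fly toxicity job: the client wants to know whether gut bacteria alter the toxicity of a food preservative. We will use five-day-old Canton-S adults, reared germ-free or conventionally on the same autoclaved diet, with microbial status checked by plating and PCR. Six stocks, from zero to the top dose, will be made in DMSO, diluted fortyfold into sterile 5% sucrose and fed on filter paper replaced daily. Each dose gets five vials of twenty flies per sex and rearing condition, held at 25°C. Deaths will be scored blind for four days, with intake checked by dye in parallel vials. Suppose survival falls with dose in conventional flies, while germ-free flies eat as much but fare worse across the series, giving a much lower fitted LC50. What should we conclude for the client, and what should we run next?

A lower LC50 would tempt me to say that gut bacteria protect against the preservative, but a fortyfold dilution puts 2.5% DMSO in every vial, including the zero dose. As the only drink for four days, that could well be toxic in itself. Holding it constant across doses does not make its effect equal in the two kinds of fly. If germ-free flies tolerate it less well, they would fare worse across the whole series, and a fit that assumes little background death would turn that into a lower LC50. DMSO could also increase uptake of the preservative through the gut wall.

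The sucrose brings its own stress, since it supplies no protein and germ-free flies may start with different reserves. Adults usually manage four days on sugar, so I suspect this less, but without a solvent-free group I cannot separate the two. Unequal dosing is unlikely given the dye results. The shared autoclaved diet rules out a difference in food preparation, and plating, PCR and blind scoring cover contamination and observer bias.

The zero-dose vials are my best existing evidence. Excess germ-free deaths there cannot be due to the preservative, and if the LC50 gap closes once those deaths are allowed for, little remains of the claim. Good survival in both groups would be more encouraging, though it would leave open a sublethal solvent effect that the preservative compounds.

I would tell the client that germ-free flies survived this formulation less well, but that we cannot yet attribute the difference to the preservative. Next I will repeat the series in both rearing conditions with DMSO at 0.25% or less, or none if the compound dissolves in sucrose solution. I will include sucrose-only and 2.5% DMSO controls beside the new vehicle control, and report bacterial protection only if the shift persists relative to each group's own baseline.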